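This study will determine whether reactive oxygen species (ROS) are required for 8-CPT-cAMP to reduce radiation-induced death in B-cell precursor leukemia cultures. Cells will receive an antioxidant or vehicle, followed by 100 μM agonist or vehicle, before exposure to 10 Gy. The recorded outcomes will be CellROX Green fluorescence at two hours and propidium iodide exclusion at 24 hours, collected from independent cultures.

The conventional analysis checks that N-acetylcysteine is tolerated alone and then treats any reversal of protection as ROS dependence. That reasoning fails here because N-acetylcysteine and 8-CPT-cAMP jointly induce apoptosis in unirradiated cells, apparently by a route other than scavenging. We will therefore use a one-hour pretreatment with 100 μM ascorbate.

The first analysis will compare vehicle, ascorbate, agonist and their combination at 0 Gy. If the combination causes clearly more death than either single agent, we will stop and repeat the work with a different scavenger. We will not adjust that toxicity away.

Otherwise, each treatment will yield K = 1 − (viability at 10 Gy / viability at 0 Gy). Protection will be K without agonist minus K with agonist, calculated separately with and without ascorbate.

A decline in both ROS and protection will support dependence, pending confirmation with a second compatible scavenger. Preserved protection with lower ROS will count against it. Failure to lower ROS will be inconclusive, and death exceeding that from radiation alone will be flagged as a possible toxic interaction.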